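Surveying red deer for Onchocerca: inspect the carcass as well as the hide

When red deer are skinned, *Onchocerca jakutensis* nodules adhere to the hide while *O. flexuosa* nodules stay on the carcass, mostly in the back-muscle fascia, a pattern that rests on direct observation rather than counts by surface. Both species are described as forming subcutaneous nodules, so it seems reasonable to inspect removed hides and, finding only *O. jakutensis*, conclude that *O. flexuosa* is rare or absent. That inference is unsafe. The same deer can carry both species.

A workable approach is to examine both surfaces of every animal. Search the inner hide over the lower back and thighs, then the carcass fascia from the shoulder blades to the sacrum and over the thighs. Collect the nodules and free the worms by digestion at 58 °C in 10% v/v subtilisin solution, pH 8.0, with 2 drops of Mollescal-C per 10 ml, starting with 2 hours for small nodules. Fix the worms in 70% ethanol and identify them microscopically. Confirm species by sequencing nd5, which mostly agrees with morphology but can reveal an overlooked infection.

Skinning splits the loose tissue between skin and muscle fascia, leaving deeper structures behind. The likely explanation for the separation is that the two species lie on opposite sides of this split. How often hides miss *O. flexuosa* is unknown, and a past negative survey could reflect either the method or real scarcity. Inspecting both surfaces is sound in either case.

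The pattern comes from visibly infected wild red deer in Grisons, Switzerland. Other regions, hosts, skinning methods and light infections are untested, so assume that you need the carcass there too. Where your system differs, count and identify nodules separately from the hide and carcass of several freshly skinned animals. Hides may suffice locally if they detect the same *O. flexuosa* infections, whereas finding it on neither surface calls for more animals.

Hides remain a valid source of *O. jakutensis*, but even searching both surfaces does not reveal every infection. *O. flexuosa* can be present without matching nodules being found, and *O. skrjabini* forms none. To recover free worms, shave pieces of carpal and sternal skin of about 8 × 10 cm and digest them for up to 12 hours.

By default, arrange access to carcasses at skinning, and inspect both the hide and the carcass fascia before reporting species composition.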